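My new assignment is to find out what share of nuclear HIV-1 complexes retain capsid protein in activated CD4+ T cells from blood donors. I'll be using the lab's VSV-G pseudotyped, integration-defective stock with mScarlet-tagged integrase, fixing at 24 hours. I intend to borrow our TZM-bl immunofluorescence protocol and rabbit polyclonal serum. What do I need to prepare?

I can't borrow that protocol unchanged. TZM-bl nuclei stain after either PF74 or methanol, but these T cells need the pair, even with polyclonal serum. Otherwise I'd mistake inaccessible capsid for uncoating.

PF74 can itself shift complexes, open capsids and expose viral DNA, so I'll answer any questions about those in cells that never see it. I'll also count integrase spots against a DMSO well.

For the stain, I'm scheduling 15 µM PF74 from hour 22 to hour 24, followed by formaldehyde, Triton and a 10-minute extraction in ice-cold methanol.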